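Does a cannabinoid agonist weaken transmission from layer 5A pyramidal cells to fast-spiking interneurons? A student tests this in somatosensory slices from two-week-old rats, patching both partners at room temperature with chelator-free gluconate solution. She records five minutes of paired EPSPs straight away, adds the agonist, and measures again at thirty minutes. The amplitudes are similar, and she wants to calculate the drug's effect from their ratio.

Write the mean EPSP as A = Npq, for N release sites, release probability p and quantal size q. Each pipette dialyses its own cell, so with a drug factor D,

A = A₀ × f(time since pyramidal break-in) × g(time since interneuron break-in) × D.

Her ratio equals D only if f × g stays constant. Here it nearly doubles over 20–30 minutes, so D = 0.5 would give a ratio near one.

A single pair cannot separate f from g, because both clocks advance together. Replacing one partner resets only its clock. Therefore, hold the interneuron for at least 45 minutes and patch a fresh pyramidal partner, then separately do the converse. On limited evidence, only pyramidal replacement restarts growth, implicating f. Rising p also explains why failures, (1 − p)^N, decline and why greater depletion lowers the paired-pulse ratio. These functions must be measured for each connection, as layer 2/3 shows no such growth.

Once f is constant, it cancels. She should repeat the experiment, allowing 30 minutes of presynaptic dialysis and then collecting 50–100 flat baseline sweeps before applying the agonist.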